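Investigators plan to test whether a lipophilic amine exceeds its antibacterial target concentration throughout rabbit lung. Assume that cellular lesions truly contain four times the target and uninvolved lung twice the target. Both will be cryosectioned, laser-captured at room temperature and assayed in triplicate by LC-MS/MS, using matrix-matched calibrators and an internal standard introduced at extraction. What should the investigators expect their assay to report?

Model answer: An absolute threshold is being applied to a measurement whose controls cover only its final stages. Losses upstream of the controls lower the result without triggering any warning, and they need not be equal in different kinds of sample.

Sectioning, dissection and release of tissue-bound drug all escape the controls here. The size of any shortfall cannot be deduced, but a lipophilic amine can read at roughly a tenth of its homogenate value in lesions and two-fifths in lung, probably because of instability or incomplete extraction. That evidence is narrow, and this drug may differ. If it behaves similarly, lesions will read about 0.4 times the target and lung about 0.8 times. An adequate dose would appear to fail, with the tissues in the wrong order, however tight the triplicates.

The investigators should therefore tie each tissue to conventional homogenates from the same rabbits and sampling times. They should trim lesions free of lung, calculate captured over homogenate concentration for each animal, and take a geometric mean and confidence interval per tissue. Captured values must be divided by their own tissue's factor before comparison with the target or each other. Without such evidence, low readings should be reported as showing that drug is present, with the ranking unresolved.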